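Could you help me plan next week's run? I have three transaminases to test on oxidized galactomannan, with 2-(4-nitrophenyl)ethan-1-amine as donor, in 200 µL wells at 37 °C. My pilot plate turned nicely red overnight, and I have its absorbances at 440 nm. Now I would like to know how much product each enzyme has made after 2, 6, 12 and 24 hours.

Your color arises when deaminated donor reacts with unused donor and precipitates. Suspended, that solid is opaque, so your pilot readings are only semi-quantitative.

Seal the next plate with optically clear adhesive PCR film, read a baseline, and shake it upside down with liquid touching the adhesive. The solid will collect there as a transparent layer. At each time point, turn the plate upright, read through the film at 440 nm, and invert again. Keep that film throughout, since replacing it discards your signal. Calibrate against identically handled, fully reacted 0.1–1.0 mM pyruvate.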